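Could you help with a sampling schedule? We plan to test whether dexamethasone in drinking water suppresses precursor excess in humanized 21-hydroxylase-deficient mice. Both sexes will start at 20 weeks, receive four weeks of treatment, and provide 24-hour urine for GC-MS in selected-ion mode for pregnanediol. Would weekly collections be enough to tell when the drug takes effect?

Before choosing dates, consider where your readout comes from. It is what people make of the precursor, and you will be measuring another species. Two species can accumulate the same compound yet excrete it in different forms, and a targeted method sees only the form it was told to expect.

Your mice accumulate progesterone, but hydroxylate it much further than human metabolism suggests. Pregnanediol hasn't been shown to fail, but if it barely reflects the excess, an effective drug could look inactive on any schedule.

The demonstrated marker in both sexes is tetrahydroprogesterone with three extra hydroxyls, tentatively at 6, 11 and 16. Tetrahydrocorticosterone is no substitute, since it separates genotypes only in females and is undetectable even in normal males. Before dosing, run full scans of mutant and wildtype urine within each sex. Look for a mutant-enriched methyloxime-trimethylsilyl derivative with calculated ions at m/z 683, 652 and 562, and check its whole spectrum and retention index. Its response to treatment is unknown, so pilot your weekly collections alongside plasma progesterone, and fix the schedule once you know whether the two fall together.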